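A label proved exclusive in one setting may include strangers in another.

In yeast meiosis, release of the protein Cdc14 normally announces chromosome separation. In certain checkpoint mutants it often comes earlier, for unknown reasons, so cells are assigned to a stage they haven't reached.

Likewise, the genetic label Atoh1-CreERT2 picks out touch-sensing Merkel cells in mouse skin. In the mouth it can mark mostly other cells, whose pressure responses get miscredited. These cases share a logic rather than a mechanism.

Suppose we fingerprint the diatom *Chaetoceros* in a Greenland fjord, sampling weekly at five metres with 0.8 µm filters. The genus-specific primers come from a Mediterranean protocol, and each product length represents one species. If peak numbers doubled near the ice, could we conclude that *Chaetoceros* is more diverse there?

Here too, a borrowed marker defines membership, so untested neighbours could be admitted.

| Case | Marker | New setting | Intruders |
|---|---|---|---|
| Yeast | Cdc14 release | Mutants | Earlier stages |
| Mouse | Atoh1 label | Mouth | Other cells |
| Fjord | PCR product | Arctic | Possibly other genera |

The doubling could therefore be false. For these primers that is only a suspicion, but the PnAll primers for *Pseudo-nitzschia* do amplify Arctic *Fragilariopsis oceanica*, at 190 bp, and their unidentified peaks may represent further genera. Treat either fingerprint alike. Sequence the common peaks, classify each as target, non-target or unassigned, and admit only confirmed targets to richness and the abundance denominator.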